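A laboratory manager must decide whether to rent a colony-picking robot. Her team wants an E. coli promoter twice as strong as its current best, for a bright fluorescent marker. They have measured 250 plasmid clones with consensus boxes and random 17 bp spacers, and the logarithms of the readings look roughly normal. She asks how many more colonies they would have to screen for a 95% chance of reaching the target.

If each colony meets the target with probability h, then n colonies all miss with probability (1 − h)^n. The required number is therefore n = ln(0.05)/ln(1 − h). Taking h from the fitted tail assumes that cells can carry promoters that strong.

Consider how a reading arises. A variant x is assembled with probability p(x) and forms a colony with probability s(x), relative to a harmless insert. Colonies then follow

q(x) = p(x)s(x)/S, where S = Σ p(x)s(x).

If s is zero at and above the target, h is zero and no screen is large enough. Yet q can still look bell-shaped, so the readings cannot settle the matter.

The equation suggests two checks. Harmless inserts have s near one, so S is approximately library yield divided by control yield. Build a 15 bp spacer library and a promoterless library beside the real one, matching DNA and competent cells and replicating assemblies. A deficit beyond replicate variation suggests selection, which can remove most near-optimal variants.

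Next, summing q over the carriers of a motif shows that its frequency is multiplied by their mean survival divided by S. Sequence several dozen clones per library, and compare frequencies with the promoterless set, which captures synthesis bias, and with 1/4^k for k fixed bases. Enrichment thus reflects survival and may mark a motif that weakens transcription. Fix it in an otherwise random library to find out.

To learn whether s depends on protein burden, rebuild with weaker translation and reclone the best promoter as a reference. Stronger promoters appearing only then would implicate burden. An unmoved ceiling leaves harm from transcription possible.

The evidence for such loss comes from one system, so she needs these checks before paying. If yield and composition match the controls, she can estimate n with the usual caution about extrapolated tails. Otherwise, her best value is only a lower bound on the true maximum, and the robot should wait. Repression, single copy or another reporter might help, but each is unproven until yield and composition approach the controls.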